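A brain imager would expect that describing scans with fewer networks gives steadier results. With one method, PROFUMO, connections instead become denser and less consistent between people, probably because separate signals are made to share one time course.

Likewise, chemists summarise an MRI contrast agent with one slope of effect against concentration. Some agents strengthen as they become concentrated, probably by associating, so that slope overrates them when dilute. Both simplifications reappear disguised as findings.

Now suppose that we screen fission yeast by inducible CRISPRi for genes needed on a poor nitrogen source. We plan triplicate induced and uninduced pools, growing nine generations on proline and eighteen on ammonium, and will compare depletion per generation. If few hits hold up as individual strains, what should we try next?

Our simplification is one straight line connecting depletion with generations, and our disguised findings would be nitrogen-specific genes. If depletion tails off, we would be retesting false proline hits; if it begins slowly, false ammonium hits. These cases share a logic, with no common mechanism, so we have only a suspicion.

Before screening again, plot ammonium against proline log2 fold changes. Is the trend straight, with slope two? If it isn't, stop dividing by generations. Estimate every strain's doublings by adding its log2 fold change to the culture's generation number. Bring all induced samples into line with cyclic LOESS, translate the results back into counts, and test interactions on those. The estimates should now centre on zero at every depth of depletion.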